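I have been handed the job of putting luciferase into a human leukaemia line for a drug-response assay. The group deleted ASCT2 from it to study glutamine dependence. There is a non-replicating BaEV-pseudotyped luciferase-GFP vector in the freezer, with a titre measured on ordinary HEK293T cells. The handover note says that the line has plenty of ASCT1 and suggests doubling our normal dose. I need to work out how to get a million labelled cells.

What does the number on that tube actually measure? It mostly measures entry through ASCT2, which my cells have lost. Human ASCT1 is listed as a BaEV receptor and supports fusion well, but it barely admits the vector. I could be short by a factor of a thousand, so doubling is pointless, and spinoculation would only gain me severalfold.

I only need gene delivery, so my first choice is a VSV-G version. If I must use this stock, I will try several doses on this exact clone, with parental cells and an identically treated ASCT1/ASCT2 double knockout. That size estimate rests on little evidence, from HEK293T cells, so I need my own number.

I will count about 100 GFP-positive events and subtract the double-knockout background to get the positive fraction f. The number to sort is my required yield divided by (f × recovery). At 0.1% and half recovered, that is two billion cells. I would instead sort a few thousand, expand them and recheck both transporters, since rare positives may be unrepresentative.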